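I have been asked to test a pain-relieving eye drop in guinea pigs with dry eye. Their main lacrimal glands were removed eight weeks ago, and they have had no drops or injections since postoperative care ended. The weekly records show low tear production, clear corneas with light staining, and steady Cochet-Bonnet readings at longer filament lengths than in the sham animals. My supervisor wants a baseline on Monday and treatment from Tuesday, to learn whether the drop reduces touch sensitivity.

My first question is whether Monday's readings will represent the condition we mean to treat. They might not if we had recently started 0.2% benzalkonium chloride with scopolamine. That regimen leaves guinea pig corneas injured and nearly numb around day 10, then hypersensitive by day 21 despite continued dosing, so its baseline has to wait about three weeks.

These animals, however, were made dry by surgery two months ago, and nothing irritating is going into their eyes. Their corneas are clear and their readings have settled. There is no acute chemical injury to wait out, so Monday is fine. I will proceed in the ordinary way.

1. I will confirm that veterinary checks and humane endpoints are in place, and let each animal settle in the testing room.
2. I will count spontaneous blinks and measure eyelid opening first, because touching the eye can alter both.
3. I will apply the filament at 60 mm and shorten it by 5 mm at a time until two of three touches produce a blink. A longer final length means a more sensitive eye.
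4. I will then record tear production, staining and slit-lamp appearance.
5. I will randomize the dry eye animals to drug or vehicle, balancing baseline sensitivity, and keep the shams as the normal reference.
6. I will start coded treatments on Tuesday and measure all groups in the same sessions, at a consistent interval after dosing.
7. I will compare drug with vehicle, adjusting for baseline and using one value per animal.

I will call the drop analgesic if treated animals move toward sham values while vehicle animals stay sensitive, provided the treated corneas have not worsened. I can book the room today.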